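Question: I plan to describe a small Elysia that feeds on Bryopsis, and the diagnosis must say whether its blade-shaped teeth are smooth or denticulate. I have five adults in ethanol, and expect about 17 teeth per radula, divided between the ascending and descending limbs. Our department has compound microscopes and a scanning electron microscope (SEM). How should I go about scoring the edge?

Best answer: You want one word for an animal that carries some 17 copies of the structure. Whenever a part is repeated, it is tempting to let the handiest copy speak for the rest, but that works only if the copies agree. The risk is also lopsided, since one clear example proves that a feature is present, while calling it absent is a claim about every copy.

Your handiest copy is the active tooth, and trusting it could put a false "smooth" in the diagnosis. In Elysia, that tooth can lack denticles while an older one in the descending limb bears them. The evidence is thin, and neither the frequency nor the cause is known. Light microscopy errs in the same direction by missing fine denticles.

Mount each radula on its side with both limbs exposed, take an overview, and number the teeth in each direction from the active one. Take SEM close-ups along the whole edge of every fully formed, accessible tooth, tilting before you accept any as smooth. Hidden, dirty or broken edges are unscorable. For each animal and limb, report denticulate teeth out of those scorable. If both states occur, write "smooth or finely denticulate within one radula", illustrate each with its position, and support the diagnosis with other anatomy and DNA.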